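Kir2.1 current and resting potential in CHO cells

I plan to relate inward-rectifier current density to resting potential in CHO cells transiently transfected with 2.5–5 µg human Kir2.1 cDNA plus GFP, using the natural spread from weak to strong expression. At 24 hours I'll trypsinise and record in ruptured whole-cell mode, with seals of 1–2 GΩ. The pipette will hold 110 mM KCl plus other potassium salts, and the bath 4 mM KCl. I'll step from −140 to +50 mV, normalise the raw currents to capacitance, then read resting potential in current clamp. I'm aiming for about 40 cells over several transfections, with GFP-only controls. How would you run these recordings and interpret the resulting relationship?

Current clamp reports the voltage at which all currents sum to zero, including current through the seal. With roughly 140 mM internal potassium and 4 mM outside, the potassium equilibrium potential is near −90 mV. A 1–2 GΩ seal adds roughly 0.5–1 nS reversing near 0 mV, which carries 35–70 pA inward at −70 mV. That is substantial for a small CHO cell, whose own background conductance may be similar or lower.

Only outward Kir2.1 current can oppose this leak, and rectification makes it a small fraction of the current at −140 mV. A strong expresser with 30 nS near reversal would be depolarised by only about 2–3 mV. With 2 nS, the reading would be roughly −60 to −72 mV even before allowing for rectification. If the peak outward current falls below the leak, the potential collapses towards zero, although the unpatched cell might have been well polarised.

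Consequently, even if every transfected cell truly rested near −85 mV, the recordings would show depolarised values at low density and a plateau at high density. Dividing raw currents by capacitance leaves the leak in, and it also shifts their reversal potential, so agreement between reversal and resting potential is no independent check. GFP-only cells show the baseline but cannot separate seal leak from native conductance.

The expected curve will therefore be strongly shaped by the seal at its weak end, and should not be read as the Kir2.1 density needed to polarise an intact cell. Aim for seals near 10 GΩ or better, record each value, compensate series resistance, correct the junction potential, and read resting potential promptly after break-in. Define Kir2.1 current by subtraction with about 0.5–1 mM barium, and compare its outward peak with the residual leak in each cell. Subtraction corrects the current but not the measured voltage, so treat potentials as reliable only where Kir2.1 clearly dominates, and check weak expressers in unpatched cells with a calibrated voltage indicator.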